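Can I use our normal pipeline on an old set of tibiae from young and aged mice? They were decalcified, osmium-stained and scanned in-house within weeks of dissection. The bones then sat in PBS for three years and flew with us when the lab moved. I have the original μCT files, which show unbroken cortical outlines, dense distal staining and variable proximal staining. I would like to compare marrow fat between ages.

Yes, you can. The time to worry is when bones are imaged after years of storage and a flight. Such tibiae can tear through the proximal cortex and spill marrow, lowering proximal and total fat while the distal end looks normal. The evidence for that is limited, and it does not establish which part of the handling is responsible.

Your images were made before either event, so whatever has since happened in the tubes cannot affect them. The unbroken outlines also tell you the bones were intact when scanned. Variation in proximal staining is expected between animals and gives you no reason to discard any.

Outline the marrow cavity, taking the proximal region from the growth plate to the tibia-fibula junction and the distal region below it. Use the same osmium threshold throughout. Multiply the number of positive voxels by the voxel volume, then calculate 100 × fat volume / marrow volume for each region and for the whole cavity. Compare your age groups using all the bones, just as you planned.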